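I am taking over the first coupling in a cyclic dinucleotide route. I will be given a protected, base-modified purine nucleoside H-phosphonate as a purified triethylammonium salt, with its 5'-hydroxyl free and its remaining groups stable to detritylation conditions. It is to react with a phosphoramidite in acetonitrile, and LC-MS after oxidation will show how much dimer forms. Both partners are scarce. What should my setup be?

The shortest route would be to add activator and amidite directly. However, the comparable 7-iodo-7-deazaadenosine salt dissolves and couples badly like that, and neither ethylthiotetrazole nor additional pyridinium trifluoroacetate rescues it. A pass through dichloroacetic acid and pyridine makes it usable, despite there being no DMT to cleave. That benefit isn't established for my nucleoside, but my protecting groups can take the acid, and the step costs far less than either partner. I will include it.

I will dissolve the salt in dichloromethane at 12 mL per mmol and give it 10 minutes with 10 equivalents of water and about 9 of dichloroacetic acid, added at 6% in dichloromethane. About 18 equivalents of pyridine follow, then evaporation and three co-evaporations from anhydrous acetonitrile.

Without washing, I will make sure the residue dissolves at about 0.4 M in dry acetonitrile, then dilute to about 0.1 M with a solution of 1.3 equivalents of amidite. I will add no activator, allow 10 minutes at room temperature, and oxidize for half an hour with 3 equivalents of tert-butyl hydroperoxide.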